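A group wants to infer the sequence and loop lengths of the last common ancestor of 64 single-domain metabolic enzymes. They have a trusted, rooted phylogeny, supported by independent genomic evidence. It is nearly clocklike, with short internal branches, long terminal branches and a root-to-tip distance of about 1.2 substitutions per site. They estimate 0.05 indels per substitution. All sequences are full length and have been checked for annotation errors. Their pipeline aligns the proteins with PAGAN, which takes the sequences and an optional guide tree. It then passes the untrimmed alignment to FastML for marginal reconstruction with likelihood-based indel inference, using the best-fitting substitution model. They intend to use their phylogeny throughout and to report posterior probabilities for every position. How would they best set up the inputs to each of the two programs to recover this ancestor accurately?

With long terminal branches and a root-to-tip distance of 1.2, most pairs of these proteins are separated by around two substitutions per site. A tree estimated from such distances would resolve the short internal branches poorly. That is a good reason to give FastML the trusted phylogeny, which defines the ancestor being sought. Does the aligner need it as well? One would expect so, but experimental testing suggests otherwise. When a family is this divergent, nearly star-like and rich in indels, supplying the correct tree to PAGAN can substantially degrade the deepest ancestors even while improving most of the others. This could not be predicted from the figures given. It has no established explanation and is known for only a limited range of conditions, although those closely resemble this group's.

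Since their target is the root, the better choice is to let PAGAN estimate its own guide tree from the sequences, then pass the untrimmed alignment and the trusted rooted tree to FastML for marginal reconstruction with likelihood-based indel inference. PAGAN's poorly resolved tree should be used for nothing beyond the alignment.

One precaution is worthwhile, which is to reconstruct the same node from a MAFFT L-INS-i alignment, usually a strong choice for deep single-domain ancestors. Wherever the two versions differ in sequence or loop length, the result remains uncertain however high its posterior probability.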